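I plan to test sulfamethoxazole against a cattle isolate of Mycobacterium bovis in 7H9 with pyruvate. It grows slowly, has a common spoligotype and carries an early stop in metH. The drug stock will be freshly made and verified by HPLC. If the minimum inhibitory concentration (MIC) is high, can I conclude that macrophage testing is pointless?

Best answer: Most people would suspect degraded drug, but your HPLC check covers that. My concern is drawing a broad negative from one stripped-down environment, since effects needing a second input disappear there. Activating variants of the receptor ERBB4 can likewise pass for normal in a quick assay, then stand out after prolonged growth factor withdrawal, for reasons still unproven.

Your broth lacks vitamin B12, which host cells seem to provide. In MetH-defective M. tuberculosis, B12 shuts down the remaining methionine synthase, MetE, trapping folate and greatly increasing sulfonamide potency. That is only a suspicion for your isolate, but you could abandon an active drug.

Compare MICs unsupplemented, with 1 µM B12, and with B12 plus 1 mM methionine, beside a MetH-intact M. bovis. Drug-free controls must grow throughout. If the suspicion holds, only your isolate's MIC should plunge. Confirm with macrophage colony counts at 0 and 72 hours.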